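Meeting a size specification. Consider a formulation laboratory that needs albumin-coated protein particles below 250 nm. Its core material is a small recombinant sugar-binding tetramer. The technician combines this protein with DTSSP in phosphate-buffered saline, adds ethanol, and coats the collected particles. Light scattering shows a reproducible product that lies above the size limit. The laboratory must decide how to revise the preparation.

The customary response is to increase the crosslinker or adjust the ethanol volume. However, DTSSP present during desolvation can make particles larger as its amount rises, probably by fastening neighboring clusters together, while the ethanol ratio tends to have little influence.

The more effective revision is to postpone fixation. To 1 mL of crosslinker-free protein at 3 mg/mL, add 4 mL of ethanol at 1 mL/min with stirring. Collect the cores at 15,000 × g for 15 minutes, and sonicate them into 1 mL of amine-free buffer containing 3 mg/mL albumin. Only now introduce DTSSP, at 5 mM. One hour at 4 °C secures both core and coat. Quench for 15 minutes with 30 mM Tris, pH 7.4, then pellet and redisperse.

Coated diameters of around 200 nm are a reasonable starting expectation, although support comes from a single core protein. Verify the improvement by sizing old and new preparations in the same buffer. Also assay recovered protein. Cores that dissolve before fixation need an early dose, kept as low as will preserve them.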